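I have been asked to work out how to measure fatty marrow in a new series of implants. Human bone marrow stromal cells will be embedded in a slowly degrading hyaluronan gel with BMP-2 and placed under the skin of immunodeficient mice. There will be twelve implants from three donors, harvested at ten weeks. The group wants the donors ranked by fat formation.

My first thought is to outline the round holes on H&E. But that would mean naming things by shape in a mixture of tissue and foreign material, where anything that leaves a similar gap gets added in. I remember that bacteria unable to make biofilm matrix can clump when viruses burst their neighbours, and that imaging then scores them as biofilm producers.

What could fool me here? In Matrigel bone grafts, clear vacuoles can resemble fat at eight weeks while probably being residual gel. I don't know that hyaluronan does this, but slow degradation makes me suspicious. If it does, I would overestimate fat and might rank the donors by how much gel remains.

I will freeze part of every implant for Oil Red O before any solvent touches it, and stain for perilipin, processing known fat alongside. Real adipocytes should show a positive rim with supporting lipid staining, and only those will enter the ranking. Double-negative holes will be listed as non-adipocytic. Packed cavities could be a reaction to the implant, so I will look for blood precursors, megakaryocytes and sinusoids before writing "marrow-like".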